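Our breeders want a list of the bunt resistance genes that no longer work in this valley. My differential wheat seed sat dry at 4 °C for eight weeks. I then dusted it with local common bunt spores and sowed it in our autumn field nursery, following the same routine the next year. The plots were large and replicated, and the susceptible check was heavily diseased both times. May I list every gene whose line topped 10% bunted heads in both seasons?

Yes, list them. A failure would be unconfirmed if inoculated seedlings had been chilled for weeks and then raised indoors, since that treatment can defeat resistance that holds outside. Your eight cold weeks were simply storage of dry, uninoculated seed. Infection and growth took place in the nursery, where the cutoff applies.

Work out 100 × bunted heads / total heads for each line and season. Report genes above 10% twice as overcome by this inoculum, retain those consistently at or below it, and give doubtful cases another nursery season.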